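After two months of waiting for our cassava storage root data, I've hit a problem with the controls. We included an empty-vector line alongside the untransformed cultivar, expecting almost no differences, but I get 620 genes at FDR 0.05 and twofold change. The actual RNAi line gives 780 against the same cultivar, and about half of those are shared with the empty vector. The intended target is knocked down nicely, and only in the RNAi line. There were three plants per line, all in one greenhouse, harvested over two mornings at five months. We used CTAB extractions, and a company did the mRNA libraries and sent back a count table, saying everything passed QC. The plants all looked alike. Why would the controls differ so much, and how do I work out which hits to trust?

My best bet is tissue culture history. Both transgenic lines went through embryogenic culture, selection and regeneration, which can leave lasting expression changes in cassava. Together with the shared vector and any differences in planting material or virus load, that would explain the overlap, even in plants that look alike.

The other serious candidate is harvest or extraction batch, particularly if the cultivar was handled separately. Label a PCA by line, morning, harvest order and extraction batch. Clock genes among the shared hits suggest timing, wound and phenylpropanoid genes suggest delays before freezing, and a shift between starch and lignin genes suggests uneven tissue sampling. Add morning to the model if lines were spread across both days. If it coincides with line, you can't separate them.

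Fit all nine samples together and test RNAi directly against empty vector, since subtracting lists misleads near the cutoffs. Put most trust in genes that differ from both controls in the same direction, consistently across plants, while the controls stay similar.

Even those could reflect one insertion event or somaclonal variation, because three clonal plants represent a single transformation. Test 10 to 15 by RT-qPCR in two or three independent RNAi and empty-vector events, harvested in random order and frozen immediately. If you have only one event, virus-induced silencing with a different target fragment could provide independent support.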